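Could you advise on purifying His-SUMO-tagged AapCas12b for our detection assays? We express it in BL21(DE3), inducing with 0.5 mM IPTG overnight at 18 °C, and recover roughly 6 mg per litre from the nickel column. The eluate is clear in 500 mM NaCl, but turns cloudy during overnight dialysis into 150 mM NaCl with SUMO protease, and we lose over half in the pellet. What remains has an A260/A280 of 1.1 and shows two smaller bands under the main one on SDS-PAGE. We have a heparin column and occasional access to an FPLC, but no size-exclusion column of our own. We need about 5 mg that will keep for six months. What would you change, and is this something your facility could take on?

Drop the 150 mM dialysis and remove the nucleic acid before cleaving. Your A260/A280 of 1.1 should be nearer 0.6, and contaminated Cas12b losing both salt and its solubility tag is the likeliest cause of the precipitate. I'm an AI with no facility to take this on, but you can do it with the equipment you have.

I'd keep the expression conditions and grow two to three litres.

- Lyse cold in 50 mM Tris pH 7.5, 500 mM NaCl, 5% glycerol, 20 mM imidazole and 1 mM TCEP, with protease inhibitors.
- Wash the nickel column with 10 to 20 volumes containing 1 M NaCl to strip nucleic acid, then elute in 500 mM salt.
- Cleave overnight at 4 °C while dialysing against 500 mM NaCl, 10% glycerol and TCEP, with protein below about 2 mg/mL. Use extra protease, since salt slows it, then pass it back over nickel.
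- Dilute to 250 to 300 mM NaCl just before loading heparin, and elute with a gradient to 1 M. Syringe-driven 100 mM steps also work. Keep the flow-through until you've checked binding.

The smaller bands are probably truncations or host proteins, and heparin may resolve them. If they persist, try 55 °C for ten minutes on an aliquot, spin, and check activity. Faint bands needn't matter if the prep is nuclease-free, so size exclusion is optional.

If clouding continues, compare aliquots at 150, 300 and 500 mM salt, with and without protease. Precipitation only after cleavage means you should try leaving the tag on. If the ratio stays high, treat the lysate with PEI at high salt.

Store at 1 to 2 mg/mL in 20 mM Tris pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM TCEP. Flash-frozen single-use aliquots at −80 °C should last six months. Before pooling fractions, incubate each with reporter and no target, because a trace of nuclease can spoil the whole batch.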